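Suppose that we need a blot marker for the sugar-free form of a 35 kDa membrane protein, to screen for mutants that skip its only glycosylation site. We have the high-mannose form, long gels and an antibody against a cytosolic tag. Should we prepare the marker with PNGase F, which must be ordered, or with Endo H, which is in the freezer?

Digestion is unlikely to spoil antibody recognition, since the tag lies away from the glycan. The subtler matter is using a near copy as a standard for the real thing. A separation that senses several properties may distinguish molecules of almost equal weight, probably through their shape, charge or detergent coat.

The near copy here is the Endo H product, which retains one GlcNAc. A truly unglycosylated protein could run beneath that marker and be rejected as a proteolytic fragment.

Although it weighs just 0.2 kDa, this sugar can visibly slow a membrane protein of this size. Choose PNGase F, adding nonionic detergent first to relieve inhibition by SDS, and remember that its conversion of asparagine to aspartate may also affect mobility. Since evidence for the gap is limited, run complete digests with each enzyme in neighbouring lanes before screening. A repeatable step makes a match to the lower band support absence of sugar. Without a step, a match cannot exclude one remaining residue.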